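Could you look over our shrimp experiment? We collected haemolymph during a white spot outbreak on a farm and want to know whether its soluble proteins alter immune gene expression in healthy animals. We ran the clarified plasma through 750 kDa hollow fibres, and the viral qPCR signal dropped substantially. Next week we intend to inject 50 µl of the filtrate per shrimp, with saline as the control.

Your filtrate will be injected, so even a small viral remainder could drive the response. In oysters, 750 kDa fibres can leak roughly 5% of the herpesvirus OsHV-1 despite its size, with little loss of lethality on injection. Try 500 kDa, a tentative starting point borrowed from that virus. Multiply filtrate copies per microlitre by 50 to get each shrimp's dose, then compare survival of susceptible shrimp given filtrate, untreated plasma or saline. Test survivors for infection too. If the filtrate transmits virus, tighten the cutoff and retest before measuring expression.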